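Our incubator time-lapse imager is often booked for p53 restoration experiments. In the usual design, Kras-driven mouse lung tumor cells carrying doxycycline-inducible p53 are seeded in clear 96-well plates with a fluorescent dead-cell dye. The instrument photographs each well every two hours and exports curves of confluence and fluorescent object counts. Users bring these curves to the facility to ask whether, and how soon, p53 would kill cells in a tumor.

Settle the culture format before booking. These cells can arrest without dying on plastic, even though p53 causes both arrest and apoptosis in Matrigel and in mouse tumors. Frequent imaging cannot capture death that the culture does not permit, and a staurosporine well cannot tell you whether it permits p53-driven death.

1. Base the experiment on embedded colonies. Mix cold Matrigel and medium 3:2, start near 5,000 cells per coverslip chamber, gel at 37°C, and cover with medium. Reduce the density if control colonies merge.
2. Run several independent lines in both gels and monolayers. The effect rests on one model system and outside results are conflicting, so this pairing is your check that it applies.
3. Give colonies about 48 hours to form, then add your validated doxycycline dose or vehicle, refreshed daily. Dose cells lacking the construct in both formats to reveal inducer toxicity.
4. Anchor the time course with calcein AM and ethidium homodimer at 72 hours. Leave gels whole so dead cells stay put. Score dead / (live + dead) through multiple planes, moving to the confocal if the imager cannot resolve them.
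5. Stain companion gels for cleaved caspase-3, because dye entry alone does not establish apoptosis. Use 2% paraformaldehyde and then 1% glutaraldehyde for an hour apiece. The latter preserves gels but fluoresces, so quench and check background before permeabilizing, blocking and staining overnight, starting at 1:200.
6. Label spare wells with EdU, since arrest and death can coexist. Before cytometry, dissolve gels in cell recovery solution at 4°C for 45 minutes and trypsinize.
7. Look at where cells die, because large colonies can lose their centers without treatment.
8. Report apoptosis when both death measures rise over format-matched vehicle. Label results by format, and stain tumors for TUNEL and Ki67 where available, because gels do not establish the timing or extent of tumor killing.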